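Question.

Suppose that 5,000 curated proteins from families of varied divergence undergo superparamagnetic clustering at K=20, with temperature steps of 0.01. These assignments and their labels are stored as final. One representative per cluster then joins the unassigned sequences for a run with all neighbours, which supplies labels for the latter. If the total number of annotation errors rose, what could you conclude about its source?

Model answer. A linking rule has been relaxed, and when that is applied to a whole collection it can spoil existing groups, probably by blurring their edges. In a complete rerun at large K, previously clustered proteins can supply most of the extra errors, although newcomers are largely correct.

That requires the old assignments to be open to revision, and here they are final. The change in errors equals the change among shared sequences, plus errors among those gained, minus former errors among those lost. The first and last terms are zero. Attribute the whole rise to the newcomers, and judge the extension by their accuracy.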